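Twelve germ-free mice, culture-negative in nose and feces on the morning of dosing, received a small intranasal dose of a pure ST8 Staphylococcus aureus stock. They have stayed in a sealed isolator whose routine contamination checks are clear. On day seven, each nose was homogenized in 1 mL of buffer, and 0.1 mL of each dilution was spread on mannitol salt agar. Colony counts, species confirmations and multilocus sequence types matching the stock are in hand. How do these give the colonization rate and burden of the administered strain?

A hasty count would overstate colonization if some colonies descended from bacteria that the mice already carried. A plate grows S. aureus from every source, so:

Total CFU = inoculum CFU + resident CFU.

In purchased mice with intact microbiota, the resident term can make up the entire total, and residents can share ST8 with the stock. Separating the terms then takes baseline screening and finer typing.

These mice, however, were germ-free, tested negative at dosing and remained isolated. The resident term is zero, so total CFU equals inoculum CFU. The usual counts are sufficient, and no further typing is needed.

To derive the burden, suppose a nose contains B culturable units suspended in volume V. Plating volume v after a D-fold dilution gives an expected count of C = Bv/(VD). Rearranging gives:

B = C × D × V/v.

Here V/v is 10, so multiply each count by its dilution factor and then by 10. Report the colonization rate as the number of positive mice divided by twelve, with a nominal detection limit of 10 CFU per nose for one undiluted plate.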